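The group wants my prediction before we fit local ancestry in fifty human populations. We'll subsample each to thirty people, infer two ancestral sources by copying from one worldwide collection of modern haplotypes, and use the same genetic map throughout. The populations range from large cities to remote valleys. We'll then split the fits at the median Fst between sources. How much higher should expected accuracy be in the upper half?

Unequal sample sizes would normally muddy this comparison, but we'll have thirty people everywhere.

I'm less comfortable that we'll sort on a property of hidden groups, while the inference runs on whichever of their kin happen to be available. A difference is usable only to the extent that those kin preserve it, and that varies from case to case.

A valley's sources could be highly divergent, yet have no panel favouring either. A city's could be similar, yet each be well represented. Our upper half may thus contain many hard problems, and expecting a clear gain could make us mistake a flat result for a software fault.

I'll predict little or no gain. That's an empirical pattern, on limited evidence, and the donors are only its probable explanation: source Fst scarcely tracks expected accuracy across real populations. The panel contrast Rst does modestly better, so I'll propose splitting on that too. Writing F for Fst between a reconstructed source (a or b) and panel p, I'll calculate the mean over panels of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). I expect the high-Rst half to lead, with wide overlap, and I'll have the lowest-Rst fits dated independently, however narrow their intervals.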